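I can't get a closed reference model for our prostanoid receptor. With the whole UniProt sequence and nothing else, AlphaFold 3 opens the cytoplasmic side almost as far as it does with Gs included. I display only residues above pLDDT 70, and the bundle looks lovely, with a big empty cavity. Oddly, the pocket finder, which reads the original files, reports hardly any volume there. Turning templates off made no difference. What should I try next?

My best bet is that the cavity is filled by residues you've hidden. AlphaFold can tuck a low-confidence C-terminal tail, or possibly intracellular loop 3 (ICL3), into the site where Gs binds, which may hold TM6 open. Your pLDDT filter would conceal that segment, while the pocket finder would still see it.

Display every residue in an original file and look between TM3, TM5 and TM6. As a cross-check, run the pocket finder on a copy with the low-confidence residues deleted. The volume should jump.

If the tail is inside, trim the input sequence to a few residues beyond helix 8 and predict again, since deleting coordinates afterward won't close the bundle. Check that helix 8 still folds and that a slightly different cut gives similar results. If it's ICL3, shorten the middle of the loop while preserving the helix ends. Trimming doesn't guarantee closure, so run about 20 seeds and compare the cytoplasmic TM3 to TM6 distance with your full-length models, your Gs model and an inactive structure, such as antagonist-bound EP4. Check TM7 too, because prostanoid receptors can activate with fairly modest TM6 movement.

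If the cavity really is empty, the pocket finder may be treating its wide mouth as bulk solvent. In that case, or if the trimmed receptor stays open, use an inactive model from GPCRdb or run AlphaFold-Multistate, which uses state-specific templates and removes the alignment that could override them.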